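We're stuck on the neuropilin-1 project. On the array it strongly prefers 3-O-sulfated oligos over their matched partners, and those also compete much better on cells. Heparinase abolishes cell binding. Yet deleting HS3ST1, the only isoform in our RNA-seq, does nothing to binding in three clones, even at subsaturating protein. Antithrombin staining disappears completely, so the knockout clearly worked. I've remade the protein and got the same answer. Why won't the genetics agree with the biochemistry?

Your knockout may still have the sites neuropilin-1 uses. Antithrombin recognizes only certain 3-O-sulfated motifs, and others can persist without HS3ST1, even when no other isoform is detectable. So far, you've shown only that binding doesn't need HS3ST1-dependent, antithrombin-binding sites.

I'd send parental and knockout heparan sulfate for LC-MS that includes 3-O-sulfated tetrasaccharides, since how much remains in your line is uncertain. If they disappear, binding here doesn't need those measured. If some persist, look for candidate isoforms by qPCR, delete them and remeasure.

Also, preference isn't dependence. 3-O-sulfated sites are usually rare, so abundant, weaker N-, 2-O- and 6-O-sulfated sites can carry nearly all the binding, even below saturation. Your cells may also make little of the motif neuropilin-1 prefers.

Meanwhile, overexpress HS3ST1 and HS3ST2 or HS3ST3B1 separately in the knockout and titrate neuropilin-1. A gain would show that the preference operates on cells given enough suitable sites. If nothing shifts, knock out NDST1 or HS2ST1 to test dependence on bulk sulfation.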